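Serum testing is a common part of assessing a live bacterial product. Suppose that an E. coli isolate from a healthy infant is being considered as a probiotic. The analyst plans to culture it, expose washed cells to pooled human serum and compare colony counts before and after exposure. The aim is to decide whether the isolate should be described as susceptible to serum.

The result belongs to the culture as well as to the strain. E. coli Nissle 1917 illustrates this, being very susceptible after LB but able to multiply dozens of times over in serum after M9 glucose. The reason is unsettled, but the practical consequence is that a single LB culture cannot establish susceptibility.

The isolate is therefore grown both in LB and in M9 containing 0.5% glucose and 1 mM thiamine, for 24 hours at 37 °C with shaking. Cells are washed in PBS and adjusted to 2 × 10⁷ per mL, and 25 µL is mixed with 75 µL of serum. Colony-forming units are counted at once and after three hours of static incubation at 37 °C, and growth is reported along with killing.

Nissle from both media accompanies the isolate. If its two cultures do not give opposite outcomes, the serum activity, inoculum and medium must be checked before killing is accepted. An isolate that survives after either medium is classed as potentially serum resistant, however completely the other culture dies.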